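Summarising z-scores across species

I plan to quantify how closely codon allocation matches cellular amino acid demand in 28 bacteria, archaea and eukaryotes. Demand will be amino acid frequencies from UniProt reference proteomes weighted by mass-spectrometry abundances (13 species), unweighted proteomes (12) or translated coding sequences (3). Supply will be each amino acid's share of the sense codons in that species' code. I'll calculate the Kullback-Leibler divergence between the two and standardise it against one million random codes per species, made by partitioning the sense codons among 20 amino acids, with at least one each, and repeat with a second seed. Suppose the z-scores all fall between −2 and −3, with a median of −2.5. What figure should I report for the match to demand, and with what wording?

A negative z-score means that the real code's allocation diverges less from amino acid demand than the average random allocation does. With a million draws per species, simulation error is negligible, and the second seed should simply confirm this.

One concern is that sequence-derived frequencies ignore protein abundance and partly reflect the code itself, since amino acids with more codons arise more readily by mutation. For the data source to explain the result, however, the match would have to weaken or vanish in the abundance-weighted species. All 13 of those also fall between −2 and −3, and the three coding-sequence species can barely move the median. The source therefore does not change the finding. The code may influence composition in every group, but that bears on why the match exists and leaves its measured size intact.

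A second concern is turning the summary into a probability. These species share ancestry and nearly the same code, so pooling their scores as 28 independent tests would greatly overstate the evidence. Divergences are also bounded at zero and usually skewed, so −2.5 need not correspond to the normal tail of 0.6%. Neither point affects a descriptive median, and any percentile can be counted directly from the simulated codes.

The figure to report is the median z-score of −2.5, with its range. Suitable wording would be: "Across 28 species, the Kullback-Leibler divergence between codon allocation and estimated amino acid demand was a median of 2.5 standard deviations below the mean for random codes (z from −3 to −2; one million codes per species), indicating a consistently closer match than expected under random allocation." The accompanying text should specify how partitions were sampled and give the median for the 13 abundance-weighted species.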